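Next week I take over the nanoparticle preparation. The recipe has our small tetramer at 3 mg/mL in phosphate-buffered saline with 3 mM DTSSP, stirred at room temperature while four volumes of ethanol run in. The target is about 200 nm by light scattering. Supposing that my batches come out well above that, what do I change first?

Assembly and fixation share one step in this recipe. Whenever things can be fastened together while still gathering, accidental contacts may become permanent, and the product may grow. That is probably what DTSSP does among ethanol-crowded proteins, though the mechanism is untested.

My instinct would be to add more and freeze the particles earlier, but with this kind of tetramer, raising the dose raises the diameter. Adjusting the ethanol ratio has little effect, so I could waste a lot of protein on either.

My first change will be to leave DTSSP out of the desolvation altogether. I'll collect the particles at 15,000 × g for 15 minutes, sonicate them into amine-free buffer, and then give them 5 mM DTSSP for an hour at 4 °C before quenching with Tris. That should bring me near 180 nm. If recovery shows that the unfixed cores dissolve, I'll restore only the smallest early dose that holds them together.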